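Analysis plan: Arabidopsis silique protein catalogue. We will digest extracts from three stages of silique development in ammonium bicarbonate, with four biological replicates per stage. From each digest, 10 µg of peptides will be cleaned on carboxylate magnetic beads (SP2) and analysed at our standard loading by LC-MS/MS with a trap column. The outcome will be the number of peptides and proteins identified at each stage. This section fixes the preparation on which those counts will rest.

Plain SP2 costs identifications when only nanograms of Arabidopsis digest go onto the beads. In that range, with a trap column, adding 0.01–0.1% mixed-length polyethylene glycol (PEG) beforehand more than makes up the loss. Each of our clean-ups will receive 10 µg, however. At that input plain SP2 is enough for identification counts, and PEG improves only signal, which is not our outcome. We will therefore clean all twelve digests by ordinary SP2, search them with identical settings and compare the counts across stages directly.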